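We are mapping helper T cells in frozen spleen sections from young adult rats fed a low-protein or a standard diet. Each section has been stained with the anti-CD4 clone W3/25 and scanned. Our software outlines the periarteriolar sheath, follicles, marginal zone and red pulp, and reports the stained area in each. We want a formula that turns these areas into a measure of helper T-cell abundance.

An antibody deposits signal on every cell bearing its target. Within any compartment, therefore:

CD4 area ≈ CD4 T-cell area + CD4-positive B-cell area + CD4-positive myeloid area.

Total signal tracks helper cells only where the first term dominates, as it does in the periarteriolar sheath. In the rat marginal zone, the second term dominates. Most B cells there carry CD4, nearly half at about T-cell intensity, although the equivalent mouse cells have none. Because this zone is broad, its contribution is large, and raising the threshold cannot remove it. Red pulp signal comes mainly from macrophages and monocytes, while follicles are largely blank.

It follows that a diet that merely narrowed the marginal zone could appear to reduce helper T cells. To isolate the first term, co-stain for CD3 and calculate, for each compartment:

Helper T-cell density = number of CD3-positive, CD4-positive cells / compartment area.

This staining pattern is documented in only a couple of inbred strains, so confirm it in yours by pairing CD4 with IgM or HIS57 on a neighboring section.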